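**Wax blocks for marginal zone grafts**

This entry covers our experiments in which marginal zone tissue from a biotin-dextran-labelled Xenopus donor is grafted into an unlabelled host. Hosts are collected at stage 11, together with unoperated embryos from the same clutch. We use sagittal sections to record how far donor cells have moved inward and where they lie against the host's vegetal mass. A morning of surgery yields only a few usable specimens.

A rushed block can lose its yolky centre, making donor cells seem absent or displaced. Do not trim clearing to 30 minutes because the hosts are small or you fear brittleness.

1. Fix for an hour or more in MEMFA to preserve cell positions.
2. Use 70% ethanol for 24 hours, then absolute ethanol and absolute isopropanol for an hour apiece, because residual water excludes wax.
3. **Leave in pure xylene overnight, for 12–16 hours**, normally at room temperature. This is the key step, as it reportedly improves the cutting of yolk-rich stages while leaving biotin-dextran detectable. Slow solvent exchange in yolk is the suspected, unproven reason.
4. Infiltrate with 65°C paraffin for one hour, since the benefit has not been shown with longer heating. Embed and section at 8–10 μm.
5. Run unoperated embryos ahead of the grafts, because this timing has only qualitative support. Their vegetal yolk and blastocoel roof should remain whole.
6. If cores are soft, review whether dehydration, clearing and infiltration were complete before cutting back the xylene, since shorter clearing may worsen the fault.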